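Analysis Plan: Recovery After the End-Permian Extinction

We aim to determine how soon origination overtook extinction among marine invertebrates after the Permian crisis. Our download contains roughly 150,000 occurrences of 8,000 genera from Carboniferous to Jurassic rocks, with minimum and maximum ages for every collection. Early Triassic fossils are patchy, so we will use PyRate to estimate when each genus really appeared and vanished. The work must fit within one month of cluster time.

Inferred lifespans depend on preservation rates, and at this scale those rates can stabilise at misleading values if Gibbs sampling is paired with among-lineage Gamma variation (-mG). Our recovery date would inherit the error despite flat traces. We will use Gibbs for speed and omit -mG, since it then behaves almost identically to Metropolis-Hastings. Recovery will be dated only after ten age-randomised replicates agree on preservation in each stage. Wide discrepancies will count as suspected nonconvergence, because pooling would pass them off as dating uncertainty. We will acknowledge assuming equal preservation across lineages.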